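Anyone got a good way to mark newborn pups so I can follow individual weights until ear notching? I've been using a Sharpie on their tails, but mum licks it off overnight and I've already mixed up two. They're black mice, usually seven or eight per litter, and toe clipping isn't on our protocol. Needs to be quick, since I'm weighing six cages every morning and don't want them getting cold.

I'd use paw tattoos, if your protocol allows them. Dip a 30G needle in green animal tattoo paste and prick it just under the skin of a footpad. Green shows well on black mice, takes seconds and lasts past notching. Four single paws plus four pairs cover eight pups.

Until that's approved, use a surgical or animal marker in two places, such as the belly and inner thigh. Let it dry and redo it at every weighing, with an evening top-up if needed.

Keep the pups on a covered warm pad, and move each into a second tub once weighed so that nobody gets done twice.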